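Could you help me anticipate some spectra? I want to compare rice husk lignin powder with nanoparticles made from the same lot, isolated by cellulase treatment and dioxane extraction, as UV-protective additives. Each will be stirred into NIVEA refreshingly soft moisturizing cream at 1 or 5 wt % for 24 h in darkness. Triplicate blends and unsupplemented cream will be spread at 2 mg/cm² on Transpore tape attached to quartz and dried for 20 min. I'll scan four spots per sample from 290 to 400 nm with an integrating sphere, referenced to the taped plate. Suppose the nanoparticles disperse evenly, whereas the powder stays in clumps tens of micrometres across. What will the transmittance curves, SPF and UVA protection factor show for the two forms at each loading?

Your taped reference leaves any attenuation by the cream in the spectra. However, this moisturizer is not a sunscreen, the sphere collects most forward-scattered light, and your unsupplemented cream measures its small contribution. Both lignin forms share that base, so it will not alter the comparison.

Dispersion is what separates them. Lignin's aromatic and conjugated groups absorb strongly in the UVB, tailing through the UVA. At 2 mg/cm², the film is roughly 20 µm thick before drying, so clumps of the size you describe shade their own interiors while light passes between them. Nanoparticles put the same mass across the whole light path.

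Expect plain cream to transmit most of the light, with SPF and UVA protection factor near 1. All lignin curves should lie lower and rise toward 400 nm, with the powder curves flatter and more variable between spots. At 1%, powder should barely improve protection, while nanoparticles give a small, clearer gain. At 5%, both improve and the gap widens. The 5% nanoparticles should give the lowest transmittance and highest factors, roughly in the low to middle single digits, with SPF exceeding the UVA factor.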